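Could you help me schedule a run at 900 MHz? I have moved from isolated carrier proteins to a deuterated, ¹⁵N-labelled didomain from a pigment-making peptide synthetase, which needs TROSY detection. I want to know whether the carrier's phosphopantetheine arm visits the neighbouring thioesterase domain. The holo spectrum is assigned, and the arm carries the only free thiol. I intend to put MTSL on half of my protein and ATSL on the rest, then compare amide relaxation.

Each amide proton relaxes at its own intrinsic rate, plus a contribution from the nitroxide that depends steeply on distance and is averaged over the arm's positions. With TROSY, as with HSQC, subtraction isolates that contribution only if the reference samples the same conformations.

That is why I would not divide your batch. ATSL's slightly different head group can restrain the arm in two long-lived states, splitting the very peaks that report its contacts. Both states have the same mass. Using one component would roughly double an intensity ratio and could make a real thioesterase contact look remote. Let one sample serve as its own reference instead.

1. Record a fresh holo TROSY spectrum in your final buffer.
2. Remove all reductant, and label with tenfold excess MTSL for 16 hours at 20 °C. Clear the free label by size exclusion and verify the mass.
3. Acquire every paramagnetic dataset now. For proton R₂, try delays near 0, 8, 16 and 24 ms, and adapt them to the decay.
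4. Add fivefold excess ascorbic acid to that tube from a 200 mM stock, and leave it for two hours at 25 °C. DTT and TCEP would cleave off the label.
5. Recheck the pH. Once the bleached peaks are back and no longer growing, repeat the experiments with identical settings.
6. Compare with holo, counting peaks and calculating Δδ = √(0.5ΔδH² + 0.1ΔδN²). You want single peaks with small shifts, and doubling disqualifies a reference even without ZZ-exchange cross-peaks.
7. Calculate Γ₂ = R₂(paramagnetic) − R₂(reduced). Bleaching shows only transient approach within roughly 10 Å, and broadening within about 12 Å of the attachment serine need not mean docking.

Little is known about how widely ATSL misbehaves. If your didomain cannot tolerate ascorbate, you can still use ATSL, provided it passes step 6.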